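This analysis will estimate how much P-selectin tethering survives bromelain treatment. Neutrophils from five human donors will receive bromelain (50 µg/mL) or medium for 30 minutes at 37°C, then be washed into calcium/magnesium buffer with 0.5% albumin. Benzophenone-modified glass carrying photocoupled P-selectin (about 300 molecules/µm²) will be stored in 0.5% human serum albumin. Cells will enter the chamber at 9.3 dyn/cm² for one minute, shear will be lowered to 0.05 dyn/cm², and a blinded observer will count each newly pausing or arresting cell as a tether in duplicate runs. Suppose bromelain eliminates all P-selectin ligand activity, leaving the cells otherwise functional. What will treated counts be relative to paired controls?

Counting pauses as selectin tethers works at venular shear, around 1 dyn/cm², where free cells move quickly and flow breaks weak incidental contacts. It also assumes that albumin is inert to the cells, as it largely is to ligand-coated beads.

Neither condition is secure here. At 0.05 dyn/cm², a settled neutrophil drifts at roughly 10 µm/s and feels only a few piconewtons of drag, so very weak contacts can stop it. Neutrophils also carry Mac-1, which can bind immobilized albumin in your divalent cation buffer, and any exposed benzophenone surface adds hydrophobic sites. At this speed, neither interaction needs prior selectin capture. The high-shear minute won't help, because you count new stops afterwards. Background would have to be just a few percent of control counts to be negligible, which is unlikely when every pause or arrest qualifies.

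I would expect treated counts to fall below paired controls but remain clearly above zero, falsely suggesting that some P-selectin tethering survives. The size of that floor needs measuring. Run both treated and control cells on albumin-only modified glass and on antibody-blocked P-selectin, then compare the blockable counts, which should be near zero after bromelain. Counting at about 1 dyn/cm² would also suppress the background.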